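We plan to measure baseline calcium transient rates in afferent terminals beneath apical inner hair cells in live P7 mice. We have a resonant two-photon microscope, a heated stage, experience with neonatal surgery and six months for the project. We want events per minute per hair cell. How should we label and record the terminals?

Start from the size of your targets. Anything so small emits little light, and unless it is well filled with reporter, modest signals are indistinguishable from background fluctuations. Poorly filled terminals would make a busy cochlea seem almost silent.

That is probably why injecting newborns with AAV-jGCaMP8f gives around ten times fewer detected transients here than the older GCaMP6 expressed from a transgene. Put expression first, and use Snap25-GCaMP6s, or NeuroD1-Cre with Cre-dependent GCaMP6f.

Open the apical bone with the duct's membranes intact, and record both sides of the hair cells for five minutes or more. Accept ΔF/F0 peaks above twice the trace's standard deviation and wider than 200 ms at half maximum. Pool each hair cell's terminals, merging peaks within one second. Expect one or two transients per minute on average, and if you get several times fewer, check whether the dimmest terminals are the quietest.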